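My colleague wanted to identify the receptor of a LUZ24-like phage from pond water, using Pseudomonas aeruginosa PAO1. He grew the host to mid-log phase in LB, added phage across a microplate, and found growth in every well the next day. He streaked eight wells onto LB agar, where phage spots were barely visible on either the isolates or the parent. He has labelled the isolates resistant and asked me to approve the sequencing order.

Plates like this arise when ordinary cells escape infection and outgrow the rare mutants. Related phages bind the polysaccharide Psl, and exponential PAO1 cells in LB display only about a tenth as much as in minimal medium. His spot test cannot establish resistance, because the parent passes it too. I would hold the order and proceed as follows.

First, find conditions that clear PAO1. Compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron. Use exponential cells, since overnight LB cells carry abundant Psl and could mislead. Start at 10⁵ CFU/mL, with and without phage at MOI 1, and record optical density for 24 hours at 37°C. Divide infected curve area by control area, and choose a low ratio with visible clearing. Acetate is the likely choice. Whichever works must be used for every later step, including precultures and agar.

Next, grow cells to OD600 0.5 and dilute them into 90 wells, each with 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Seal and shake at 37°C for 36–48 hours. For K clear wells and N cells per well, mutant frequency is −ln(K/90)/N. Adjust N until 20–80 wells stay clear. If everything grows again, retest survivors. Resistant ones suggest too many cells, whereas sensitive ones suggest unsuitable conditions.

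Then streak survivors from independent cultures three times, confirm resistance, and sequence them beside the parent. Measure free phage after ten minutes at MOI 0.01. The parent should bind most, receptor mutants should bind almost none, and complementation should restore binding and plaques.

I would not begin with an O-antigen mutant to improve killing, because that background can favour mutations unrelated to the receptor. The link between Psl abundance and killing is correlational, and labs have had mixed results, so he should verify clearing with his own phage.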